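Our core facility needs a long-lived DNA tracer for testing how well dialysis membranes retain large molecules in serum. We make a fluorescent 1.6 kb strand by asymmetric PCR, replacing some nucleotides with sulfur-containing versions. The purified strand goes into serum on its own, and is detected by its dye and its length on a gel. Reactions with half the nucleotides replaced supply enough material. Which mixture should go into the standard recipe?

This strand is used alone and never has to fold with staples. The 15–20% α-thio optimum applies to wireframe origami scaffolds, where heavier substitution spoils assembly and leaves easily digested particles. That cause is absent, so proceed as usual.

1. Use the highest share that supplies enough full-length product, because more phosphorothioate linkages generally slow digestion. At 50%, mix 100 µM normal and 100 µM α-thio-dNTP per base.
2. Purify the full-length band, because shorter strands could distort retention measurements.
3. Check its length after the intended serum exposure, because protection is incomplete.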